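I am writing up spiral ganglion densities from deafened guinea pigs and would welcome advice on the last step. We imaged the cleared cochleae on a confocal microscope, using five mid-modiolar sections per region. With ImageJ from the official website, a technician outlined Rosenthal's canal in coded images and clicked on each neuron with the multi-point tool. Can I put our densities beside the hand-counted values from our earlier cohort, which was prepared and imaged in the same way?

Yes, you can. Inflated counts are a concern when the automated ITCN plug-in detects cells at threshold 0.0, reportedly the fixed setting of its ImageJ website version. Your technician chose every neuron by eye, so no detection threshold was involved and no software correction applies. Calculate each density as 10,000 × count / area in µm², average the sections within each region of each animal, and compare the cohorts directly. State in the paper that both were counted manually, and describe your criteria for recognising a neuron.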